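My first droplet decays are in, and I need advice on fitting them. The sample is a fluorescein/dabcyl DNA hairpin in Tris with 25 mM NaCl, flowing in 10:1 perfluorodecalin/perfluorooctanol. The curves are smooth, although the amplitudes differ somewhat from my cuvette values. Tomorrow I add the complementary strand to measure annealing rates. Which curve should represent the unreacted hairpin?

Most people would simply adopt the droplet curve, but that risks building an interface artefact into the rates. Low salt can skew hairpin decays in this carrier while leaving cuvette decays untouched. Instead, increase NaCl to 150 mM in all aqueous streams and remeasure hairpin and duplex in both formats. Accept the references once lifetimes and amplitudes agree and remain steady along the channel. Evidence for that exact concentration is limited, so titrate higher if needed. Should the gap persist, switch to a better-passivating surfactant and compare again.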